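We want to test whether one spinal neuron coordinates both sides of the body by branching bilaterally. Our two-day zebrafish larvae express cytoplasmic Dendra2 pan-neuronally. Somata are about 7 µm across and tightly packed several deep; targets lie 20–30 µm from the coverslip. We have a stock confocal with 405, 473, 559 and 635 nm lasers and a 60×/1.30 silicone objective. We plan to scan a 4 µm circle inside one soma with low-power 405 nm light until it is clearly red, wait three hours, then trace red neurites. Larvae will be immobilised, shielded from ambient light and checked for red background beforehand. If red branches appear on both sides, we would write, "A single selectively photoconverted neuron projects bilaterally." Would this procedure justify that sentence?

The sentence requires that all the traced red signal belong to one cell. The background check and shielding address pre-existing and ambient conversion, and immobilisation limits drift. Three hours is plausible for diffusion into nearby branches, and incomplete filling would tend to hide a projection, not create one.

The harder issue is whether aiming at one soma converts only that soma. This works in a monolayer or sparsely labelled tissue because nothing convertible lies above or below the target. Here, every neighbouring neuron contains Dendra2. Conversion at 405 nm is a one-photon process that occurs throughout the illumination cone, and the confocal pinhole restricts only detection. The 4 µm circle therefore sets no boundary in depth.

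Could the high numerical aperture dilute the light enough? The next soma begins only about 3.5 µm from the focus. Even with a fully filled objective, simple geometry suggests that a cell directly above or below could intercept roughly a quarter of the light. Lower power does not improve that ratio, because reaching the same redness takes longer. As the target approaches saturation, its neighbours begin to catch up. Passing axons are also exposed.

This matters because two labelled neurons, one projecting to each side, could produce the proposed result. A dimmer neighbour cannot safely be ignored, since neurite brightness also depends on calibre, and it could be missed altogether in the targeting plane.

The procedure as written would therefore support only the statement that neurons labelled around the target site project to both sides. I recommend using sparse mosaic Dendra2 expression and converting cells with no expressing neighbours in the light path. Confirm a single red soma in a z-stack immediately after conversion, and trace both branches continuously back to it. That would justify the anatomical sentence, although coordination of the two sides would still need a functional test.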